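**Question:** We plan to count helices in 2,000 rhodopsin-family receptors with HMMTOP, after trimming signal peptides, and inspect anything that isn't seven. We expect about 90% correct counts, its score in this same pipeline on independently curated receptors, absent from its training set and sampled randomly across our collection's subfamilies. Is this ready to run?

**Best answer:** People will warn about signal peptides being counted as helices, but you remove them. I would ask where your expectation comes from, since experience with one class can mislead about another. Rejection of HIV antibodies in macaques can overstate the risk for other antibodies, possibly because the HIV ones are unusually mutated.

Likewise, predictors scoring around 80% on general benchmarks can get only half of a GPCR set right. HMMTOP itself does well in some labs and badly in others, for unknown reasons, which is why a local check matters.

But that error needs a gap between the proteins scored and the proteins studied. Your figure already comes from your own collection and pipeline. Run it as written, and inspect the exceptions as planned.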